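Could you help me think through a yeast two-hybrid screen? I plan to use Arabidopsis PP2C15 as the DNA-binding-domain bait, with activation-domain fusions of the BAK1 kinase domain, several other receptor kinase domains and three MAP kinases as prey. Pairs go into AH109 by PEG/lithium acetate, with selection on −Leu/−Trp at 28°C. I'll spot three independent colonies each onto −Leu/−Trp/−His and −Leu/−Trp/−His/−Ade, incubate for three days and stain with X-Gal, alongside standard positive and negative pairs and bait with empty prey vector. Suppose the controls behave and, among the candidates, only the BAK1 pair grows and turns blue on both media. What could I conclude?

I'll start with what the colonies actually report. Growth and blue colour mean that an activation domain has reached Gal4-responsive promoters. HIS3 can leak in AH109, but adenine selection is much more stringent, and the reporters have different promoter contexts. If PP2C15 and BAK1 did not associate, I would expect growth on −Leu/−Trp and essentially none without adenine. Bait autoactivation is already answered by the empty prey control and the negative candidates.

Could the BAK1 fusion switch on the reporters alone? None of the listed controls tests that directly. However, every prey already carries an activation domain, so being a good activator would not be enough. BAK1 would have to reach several different promoters, by binding their DNA or the Gal4 portion of the bait, strongly enough to support adenine-independent growth in three days. A receptor's cytoplasmic kinase domain has no expected DNA-binding activity, and the other kinase preys argue against this being a general property of such fusions. I consider it unlikely, whereas a phosphatase docking on a kinase is entirely plausible. Including BAK1 prey with empty bait vector would cheaply close that gap.

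I also wonder what could hide a signal. The other kinases might accumulate poorly, fold badly or lack a phosphorylation that PP2C15 recognises, and phosphatase–substrate contacts can be fleeting. Such false negatives are common enough to limit claims of specificity, but they take nothing away from the positive pair.

I would conclude that PP2C15 interacts with the BAK1 kinase domain in yeast, probably directly, and that no interaction was detected with the other candidates under these conditions. That makes BAK1 a good candidate partner. Showing that they associate in Arabidopsis would take something like co-immunoprecipitation, and calling BAK1 a substrate would require a dephosphorylation assay.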